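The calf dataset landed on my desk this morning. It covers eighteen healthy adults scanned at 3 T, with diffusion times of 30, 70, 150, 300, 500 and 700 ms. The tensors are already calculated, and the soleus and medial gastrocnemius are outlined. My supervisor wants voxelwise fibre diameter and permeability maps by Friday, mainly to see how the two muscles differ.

The random permeable barrier fit will need constraints, and free diffusivity D0 matters most. Equating it with axial diffusivity would probably put it about 10% high, pushing my diameters down and permeabilities up.

So I will begin with each volunteer's muscle-averaged radial curve, freeing D0, time scale τ and membrane density ζ. I expect D0 near 1.6 µm²/ms, about 0.9 of the axial mean over 70–700 ms. That ratio is unverified by histology, so I will calculate ours and multiply everyone's axial mean by it.

With D0 fixed there, I will hold τ to 350–750 ms, provided the regional fits agree. Each voxel takes the median best match from 100 random 1,000-curve dictionaries, with ζ of 0.1–3 and independent, matched noise. Diameter follows as 2√(D0·τ)/ζ.

Before Friday I need ±10% D0 reruns, a look for τ stacking at either bound, and comparisons with the regional fits and random draws, since chance alone yields convincing values.

I will contrast the muscles by diameter only. My settings already trap permeability, √(D0/(4τ)), at about 23–34 µm/s.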